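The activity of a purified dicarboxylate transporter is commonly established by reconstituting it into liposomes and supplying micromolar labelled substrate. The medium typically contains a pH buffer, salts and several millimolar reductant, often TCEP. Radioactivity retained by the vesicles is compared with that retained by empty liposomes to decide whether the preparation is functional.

Any millimolar additive bearing the substrate's binding groups should be presumed inhibitory until tested. TCEP carries three carboxylates and, despite its bulk, can at 5 mM make an active dicarboxylate transporter appear dead. Empty liposomes cannot reveal this error. Omit the reductant, substitute β-mercaptoethanol, or limit TCEP to 0.5 mM. Because that limit derives from a single transporter, titrate the additive at constant pH, sodium and potassium, and adopt a concentration at which the initial rate equals the additive-free rate.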